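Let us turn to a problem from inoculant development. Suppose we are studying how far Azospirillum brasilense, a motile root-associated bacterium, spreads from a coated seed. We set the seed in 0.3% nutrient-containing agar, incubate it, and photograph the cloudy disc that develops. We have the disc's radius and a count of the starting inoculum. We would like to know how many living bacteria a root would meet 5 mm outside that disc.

You might give the rim the density of faintly turbid broth and draw an exponential decline from there. Notice that you would have measured neither the starting height nor the slope. A shallow, hazy gel can hide a large population, and swimmers may move ahead without growing dense enough to see. Even the speed of the visible front need not tell you how far they reach.

For swimming Bradyrhizobium, that shortcut can be about 100-fold low. Clear agar 4 mm out can carry around 10⁷ CFU/ml, and gaps between colonies around 10⁸. Those are rough figures for one strain, and we cannot assign them to Azospirillum. They tell us to count directly, with a wide dilution range.

First, mark the centre, the rim and several measured distances outside it, including our 5 mm point. On a pilot plate, keep going outward until counts fall below detection. One point cannot give you the shape of a tail.

Second, sample from the outside inward with fresh tips. Take your blank from a separate uninoculated plate, since a transparent corner of this one may be occupied.

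Third, add 100 µl of each sample to 900 µl of sterile diluent. Vortex for 30 seconds, shake for 10 minutes and vortex again.

Fourth, plate three 20 µl drops per dilution, from 10⁻² to 10⁻⁶ for clear samples and on to 10⁻⁸ for cloudy ones. Count when this species forms distinct colonies, and let the pilot narrow the range.

Fifth, divide the mean count by 0.02 ml times the total dilution, including that first tenfold step. Twenty colonies at 10⁻⁴ would mean 10⁷ CFU/ml.

If the answer seems impossibly high, look for fluorescently tagged cells in the undisturbed clear agar before blaming your pipette. The root may meet bacteria well before it reaches anything you can see.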